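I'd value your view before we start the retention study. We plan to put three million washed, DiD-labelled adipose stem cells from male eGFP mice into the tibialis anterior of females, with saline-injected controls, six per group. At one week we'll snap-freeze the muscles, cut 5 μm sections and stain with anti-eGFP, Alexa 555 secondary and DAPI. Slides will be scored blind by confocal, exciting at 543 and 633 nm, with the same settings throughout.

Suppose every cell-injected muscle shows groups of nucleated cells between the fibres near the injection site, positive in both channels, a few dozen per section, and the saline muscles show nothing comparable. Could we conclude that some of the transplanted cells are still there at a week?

DiD sits in membranes and can outlast a dead cell, whereas eGFP is a protein that macrophages digest fairly quickly, so the pair is more convincing than the dye alone. Could muscle autofluorescence mimic both? It is strongest with blue or green excitation, weak at 633 nm, and mostly within fibres. You would be seeing groups of nucleated cells between fibres, including in the far red, with nothing comparable in needle-injured controls scored blind at identical settings. Background is a poor explanation for that in all six animals.

So yes, you could conclude that some transplanted cells remain near the injection site at one week.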